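In a poorly soluble pigment such as neuromelanin, the first DMSO extract can show proton NMR peaks that vanish on re-extraction, even after solvent washing. Assigning everything absent from a solvent blank therefore risks building separate compounds into the pigment's structure. Whenever little of a solid dissolves, a minor soluble component can dominate its first extract.

In human brain neuromelanin isolated with SDS and proteinase K and washed with methanol and hexane, dolichol signals such as 5.1 ppm persist, while a 7.2 ppm peak disappears after two or three extractions, though the evidence for washout is thin. Peaks at 3.7, 4.6 and 5.5 ppm, present in some preparations, also disappear. These three belong to smaller, faster-diffusing molecules, possibly residual protein, that are not covalently attached to the dolichol-bearing material. The 7.2 ppm compound may be foreign, but could also be a small melanic oligomer that is exhausted early.

Extract the same pellet three times with fresh solvent, keep each extract, and compare identically acquired spectra before assigning peaks. This distinguishes removable signals from persistent ones, costing several days and instrument time but no extra tissue. It neither identifies what leaves nor proves that what stays is covalently bound.

A workable recipe is to stir about 1.0 mg very slowly in 0.7 mL of 99.8% DMSO-d6 for 48 hours, then centrifuge. Record the supernatant at 400 MHz with WATERGATE water suppression, about 8192 scans and 1.5 Hz line broadening. Expect most pigment to remain undissolved and the melanic part to go undetected.

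For peaks that matter to your conclusion, add HSQC and water-suppressed diffusion spectroscopy (DOSY) on the first extract. Workable DOSY settings are a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths with 512 transients each. Do not rely on diffusion to distinguish free dolichol from pigment components of similar size.

To interpret the series, include an internal standard and a tissue-free blank taken through the same tubes and reagents. Discount peaks found in the blank. If some peaks fall relative to 5.1 ppm, assign from later extracts. If everything fades together, the soluble pool is running out, so rely on DOSY of the first extract.

Another isolation protocol or pigment source may change which peaks wash out and how quickly. With similar materials, re-extract at least once by default, and continue while peak ratios change.

One extract is enough to detect dolichol-type chains in these preparations, to see what readily leaches, or to examine a preparation already shown to give constant peak ratios. A fully dissolved sample needs only ordinary purity checks. Otherwise, if you intend to claim that a peak belongs to the pigment's structure, re-extract first.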